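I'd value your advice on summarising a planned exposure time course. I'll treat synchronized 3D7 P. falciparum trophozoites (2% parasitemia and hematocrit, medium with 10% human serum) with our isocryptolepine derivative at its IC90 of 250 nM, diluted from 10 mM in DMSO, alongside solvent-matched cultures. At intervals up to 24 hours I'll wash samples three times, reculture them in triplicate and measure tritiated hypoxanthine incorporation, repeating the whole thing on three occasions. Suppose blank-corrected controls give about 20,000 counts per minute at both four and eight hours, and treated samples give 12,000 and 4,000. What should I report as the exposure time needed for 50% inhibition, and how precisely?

The counts correspond to 40% inhibition after four hours and 80% after eight, so the crossing lies between those samples, provided the handling has not distorted them.

DMSO can slow parasite growth, generally at concentrations of several tenths of a percent or more. Diluting 10 mM to 250 nM is a 40,000-fold dilution, leaving 0.0025%, roughly a hundredfold below that range. The controls contain the same amount, so solvent is not a credible cause of either the inhibition or a distorted baseline.

Washing also deserves a look. Three washes should dilute free compound by a thousandfold or more, but a lipophilic, basic, DNA-binding compound may be partly retained in cells and continue to act during reculture. The result therefore describes the pulse needed to inhibit subsequent incorporation, which is the quantity sought, without establishing the moment of parasite death. Mechanical losses during washing and competition from serum hypoxanthine are shared with the controls, whose steady 20,000 counts give no sign of a shifting baseline.

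Serum proteins and plastic may also bind some compound. This would make the free concentration lower than 250 nM, but it does not invalidate a time reported for that nominal concentration in the stated medium.

Linear interpolation gives 4 + 4 × (50 − 40)/(80 − 40) = 5 hours, while assuming an exponential fall in incorporation gives about 4.7 hours. The appropriate report is therefore approximately 5 hours of exposure for 50% inhibition at 250 nM in 10% human serum, interpolated between the four- and eight-hour samples. Decimal places are not justified, and that bracket is not a confidence interval. The crossing should be calculated separately for each of the three occasions and the spread reported, with samples at five and six hours added if finer precision is needed.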